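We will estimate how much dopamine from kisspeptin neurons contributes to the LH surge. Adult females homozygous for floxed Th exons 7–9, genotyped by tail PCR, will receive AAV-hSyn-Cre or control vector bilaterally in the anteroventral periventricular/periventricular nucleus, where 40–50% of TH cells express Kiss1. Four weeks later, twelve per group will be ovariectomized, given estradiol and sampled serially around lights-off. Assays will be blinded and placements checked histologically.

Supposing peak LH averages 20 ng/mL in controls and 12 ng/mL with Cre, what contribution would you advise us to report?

The fall from 20 to 12 ng/mL is 40%, but what it measures depends on which cells lose TH. The synapsin promoter drives Cre in neurons generally, and nothing in your design restricts it to Kiss1 cells. Peripheral deletion should be negligible after a local injection, but neighbouring dopamine neurons will be hit directly. By your own figures, 50–60% of the TH cells there lack Kiss1, so they probably make up at least half of those affected.

For the attribution to hold, those cells would need to have almost no influence on the surge, which you cannot assume in a nucleus so central to generating it. They could account for none, some or all of the fall, or even oppose the kisspeptin cells. Multiplying 40% by the Kiss1 fraction would not help, since it assumes equal, additive effects per cell. Blinding and correct placement cannot separate two intermingled populations.

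I would advise against reporting any figure for the kisspeptin-specific contribution. Report that Cre-mediated Th deletion in this region lowered mean peak LH by 8 ng/mL, or 40%, with its confidence interval and the measured extent of TH loss. The contribution of dopamine from kisspeptin neurons remains undetermined and could be zero. To estimate it, restrict the deletion to those cells, for example by injecting a Cre-dependent CRISPR vector against Th into adult Kiss1-Cre mice, then confirm that TH is lost from Kiss1 cells and preserved in their neighbours.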